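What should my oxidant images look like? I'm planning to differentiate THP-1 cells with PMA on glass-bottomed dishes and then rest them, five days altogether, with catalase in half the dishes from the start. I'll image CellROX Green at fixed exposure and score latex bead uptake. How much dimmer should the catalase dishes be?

Best answer: Five days is a long time to keep stripping away a metabolite. Cells can retune their metabolism over that span, so predictions that assume a steady rate of supply become unreliable.

You're counting on catalase to draw peroxide out while the THP-1 cells carry on as before. If they adapt, you might discard good enzyme over bright images, or wrongly ascribe altered bead uptake to oxidant loss.

Primary monocytes becoming dendritic cells in catalase can actually brighten by some 60%, despite a third less peroxide around them, probably because they make more oxidant themselves. That doesn't establish the direction in a PMA-treated line, but leave room in your exposure for an increase.

Check each imaged dish's medium with Amplex UltraRed and peroxidase. Also run both conditions with and without MitoQ, starting near 20 nM and confirming lower fluorescence and good survival. If that returns bead uptake in the catalase dishes towards normal, suspect excess oxidant inside.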